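An entry screen is meant to tell us which cell lines admit particles coated with a given viral protein. Scores are often divided by the signal from a supposedly universal coat, VSV-G. But some lines resist that coat, probably by blocking its particular route, and their scores balloon. Any reference with a response of its own can write that response into the result.

Now take a job from pathology.

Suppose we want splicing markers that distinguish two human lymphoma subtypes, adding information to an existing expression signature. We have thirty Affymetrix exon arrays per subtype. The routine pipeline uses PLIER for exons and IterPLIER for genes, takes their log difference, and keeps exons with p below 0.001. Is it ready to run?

The subtypes correspond to the cell lines, and the gene estimate to the control coat. This reference doesn't fail, though. It overreacts, since IterPLIER stretches expression differences relative to PLIER. Exons therefore appear skipped wherever a gene goes up, and included wherever it goes down. Our new markers could be the old signature in disguise, and a strict p-value won't stop that.

So change the pipeline first. Compute exon and gene signals alike with RMA. Then correlate the splicing index with the gene's log fold change. You want a value close to zero, whereas the mismatched pair gives about −0.5. Only then select markers, and test them by RT-PCR.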